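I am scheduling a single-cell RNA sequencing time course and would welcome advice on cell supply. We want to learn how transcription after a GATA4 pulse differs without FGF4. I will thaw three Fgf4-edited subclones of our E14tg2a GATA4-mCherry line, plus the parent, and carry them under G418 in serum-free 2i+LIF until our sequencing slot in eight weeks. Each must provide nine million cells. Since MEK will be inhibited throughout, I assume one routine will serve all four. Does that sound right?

I would change the maintenance medium before you thaw. Despite the MEK inhibitor, hands-on experience with these mutants is that they multiply much more slowly during extended serum-free 2i+LIF culture. The reason has not been established, and there is no dependable figure for when or how much. Your routine could deliver plenty of parental cells and far too few mutants.

1. Start the clones on fibronectin in N2B27 with PD0325901 at 1 µM, CHIR99021 at 3 µM, LIF at 10 ng/ml and fetal bovine serum at 10%. This is the change that matters most. It is a practical recipe, with no demonstrated advantage over alternatives.

2. Start the parental cells for sequencing in that medium on the same day. Serum may leave effects after removal, and unequal exposure could appear in your data as genes that seem to depend on FGF4. A separate parental stock can remain serum-free.

3. Freeze vials of each line early, so that a lost flask does not cost you the slot.

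4. Record F, the ratio of harvested to seeded cells, for each line at each passage. Do not split beyond 1:F.

5. Work backward from the target with N/F^k, where N is the number needed and k is the number of passages left. If a clone tripled each passage, nine million cells after two passages would require seeding at least one million. The calculation assumes unchanged growth and no discarded cells, so add a margin.

6. Withdraw serum from all four lines together, at least one day before the pulse. There is no reason to give up a brief serum-free time course.

You may be tempted to use recombinant FGF4 in place of serum. It restores primitive endoderm-like differentiation after the pulse in inhibitor-free medium, but you would have to check it before relying on it for growth in 2i+LIF. With a fixed sequencing date, go with serum and matched controls.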